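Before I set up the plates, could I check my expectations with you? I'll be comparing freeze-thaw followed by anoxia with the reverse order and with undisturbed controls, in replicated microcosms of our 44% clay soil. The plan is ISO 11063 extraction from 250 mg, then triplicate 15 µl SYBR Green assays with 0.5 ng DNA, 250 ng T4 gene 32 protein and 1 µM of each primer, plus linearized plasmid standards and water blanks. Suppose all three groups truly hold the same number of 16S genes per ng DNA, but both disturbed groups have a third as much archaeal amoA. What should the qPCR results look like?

Let's follow the DNA into the well. Soil extracts can carry humic substances that inhibit polymerase or quench SYBR Green, and clean plasmid standards wouldn't reveal that. But we load only 0.5 ng, which usually means substantial dilution, and gene 32 protein relieves much of the remaining inhibition. All groups also share one soil. To erase or mimic a threefold difference, we would need about 1.6 cycles of treatment-specific delay in amoA while 16S stayed unaffected, which is unlikely. A plasmid spike into the extracts would confirm this cheaply.

Clay can also adsorb DNA and lower recovery. However, we load equal DNA masses and compare copies per ng, so a general loss would matter mainly if we converted to copies per gram of soil.

So we expect overlapping 16S Cq values and similar copies per ng across all three groups. Archaeal amoA should appear later in both disturbed groups, by about 1.6 cycles at perfect efficiency or 1.7 at 90%. That gives a third of the control copy number and amoA-to-16S ratio, with no difference between the two orders. Water blanks should be negative or much later than the samples, since a late 16S signal from reagent DNA is common.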